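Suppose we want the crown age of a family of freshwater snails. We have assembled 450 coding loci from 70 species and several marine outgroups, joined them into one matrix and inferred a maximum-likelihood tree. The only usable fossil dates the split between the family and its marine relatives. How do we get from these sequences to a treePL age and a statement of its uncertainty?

Ordinarily we would bootstrap one matrix, but every replicate would inherit its processing. Substitutions accumulate as depth ≈ rate × time, so with similar rates:

crown age ≈ calibration age × crown depth / calibrated node depth.

Both depths come from aligned, filtered sequences. If misaligned outgroups inflate only the denominator by half, the age falls by a third, even with identical relationships. We must therefore vary the processing. Cross two aligners, one codon-aware, with three sample-completeness thresholds. Keeping the calibration fixed, redo branch lengths, smoothing cross-validation and bootstrap dating for each, and report the spread as a sensitivity range.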